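A sugar chemist who sees a peak 16 daltons above a sugar's sodium-bound form naturally assumes that potassium has replaced the sodium. But I read that gaining an oxygen adds almost the same mass, so a routine spectrum lets an oxidised sugar be counted as unmodified.

Geneticists have similar trouble. A spliced copy of a gene, lodged elsewhere in the genome, can make RNA that gives a PCR band of normal length, so a real knockout seems to have failed. Both times, two things land in one place, and the expected one gets the credit.

Now for my own job.

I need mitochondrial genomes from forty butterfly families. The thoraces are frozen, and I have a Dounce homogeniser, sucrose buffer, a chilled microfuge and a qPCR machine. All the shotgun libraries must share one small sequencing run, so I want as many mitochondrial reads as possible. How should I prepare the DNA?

Any spin I choose sorts by sedimentation alone, and whatever settles alike will be collected together. The pellet is my peak, and nuclear material could be its unlisted occupant, using up my reads.

In moth thorax, much nuclear DNA survives 1,000 × g, perhaps in small or broken nuclei, and the following 6,000 × g pellet is no richer in mitochondrial DNA than whole tissue. For butterflies that is only a suspicion, so I'll test it. After clearing at 1,000 × g, I'll split the supernatant among 2,000, 4,000, 6,000 and 8,000 × g, then spin each resulting supernatant at 13,000 × g, all for 10 minutes at 4 °C. I'll assay both pellets and the homogenate for a mitochondrial and a single-copy nuclear gene, and adopt the middle force whose final pellet has the best ratio with enough DNA for a library.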